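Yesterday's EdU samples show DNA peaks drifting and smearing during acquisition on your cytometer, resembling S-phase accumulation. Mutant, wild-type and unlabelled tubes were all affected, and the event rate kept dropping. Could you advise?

This sounds like a fluidics problem, most likely a partial blockage. A falling event rate with drifting peaks suggests unstable flow, and the affected unlabelled tubes argue against an EdU effect. Please keep the remaining samples at 4°C in the dark, as fixed cells can usually be rerun for several days.

First, plot DNA fluorescence and forward scatter against time in yesterday's files. Shifts in both as the event rate falls would support a flow problem. Then we should run QC beads before loading any more cells, and work through these possibilities:

1. If the beads are broad or slow, the probe or flow cell is probably obstructed. We should run the approved cleaner for about ten minutes, then water for ten, and repeat the beads.

2. If they remain unstable, air or a pressure leak is next. We should check the sheath level, tank seal, waste line and sample tube seal, purge the sheath filter and prime. Continued failure means a service call and moving your samples to another instrument.

3. If the beads pass but your cells bring the problem back, clumps are probably blocking the probe. Filter through 35 to 40 µm mesh just before loading, dilute to about a million cells per mL and vortex. For yeast, sonicate briefly too.

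4. If the rate steadies but the DNA signal still drifts, the dye may be equilibrating with the tubing. Keep dye in the sample buffer, match cell concentrations and let each tube run for 30 to 60 seconds before recording.

For the rerun, use the low flow rate, around 200 to 400 events per second, with linear DNA scaling and a singlet gate. Run the DNA-stained, EdU-free control first and last to confirm that the G1 peak stays put.

If no sample remains, stable stretches of the files may be recoverable with a time gate, but I would repeat the experiment before reporting S-phase fractions.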